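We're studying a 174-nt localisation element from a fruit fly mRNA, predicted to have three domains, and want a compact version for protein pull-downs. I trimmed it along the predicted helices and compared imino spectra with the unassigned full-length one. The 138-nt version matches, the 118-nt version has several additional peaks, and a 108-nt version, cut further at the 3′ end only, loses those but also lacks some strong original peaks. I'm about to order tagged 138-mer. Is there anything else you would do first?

Yes, look between 108 and 118. The longer piece may carry a leftover strand that mispairs, while the shorter may lack a residue the core needs. A native fragment can lie between two failures, and predictions will not reliably locate it.

Keep their shared 5′ end and make every length from 109 to 117, accounting for nucleotides added for transcription. Don't skip alternate lengths, as the window could be one nucleotide wide. How common that is remains uncertain, but these nine samples will test it for your element.

Run each under your reference conditions. Set aside any with a clear new peak or a missing core peak. For now, treat a peak as core whenever a shorter fragment has it at the full-length position.

Next, work on the 5′ end. Make symmetric deletions from the parent in 10-nt steps, cross those primers for lopsided cuts, and continue below failed lengths. Scan any further transition residue by residue.

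Order the shortest clean version once its imino NOESY overlays the parent's. Recheck it with the tag attached, and test localisation if you can, since iminos alone cannot guarantee the tertiary fold.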